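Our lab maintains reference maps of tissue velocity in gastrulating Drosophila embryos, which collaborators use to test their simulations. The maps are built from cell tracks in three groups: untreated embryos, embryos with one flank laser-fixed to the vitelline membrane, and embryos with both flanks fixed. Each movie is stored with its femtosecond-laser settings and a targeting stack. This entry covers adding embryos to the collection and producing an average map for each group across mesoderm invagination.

A laser-made attachment lasts or fails largely according to the depth at which it was focused. At the interface of epithelium and vitelline membrane, it should persist through invagination. Only 2–5 μm below the tissue surface, it restrains cells for a while and then releases them. Averaging by treatment label alone can thus blend held and freed tissue into a flow that no embryo displayed.

1. **Read the depth from the targeting stack.** Inspect the entire row, because a constant focal plane does not follow a curved egg. Mark subsurface rows as likely to release.
2. **Prepare new embryos at the interface.** Start from 1,030 nm, 50 MHz, 40 ms exposures and about 200 mW at the filled back aperture of a 1.1 NA water objective. Work parallel to the anterior–posterior axis and keep refocusing, so that every spot lies against the membrane.
3. **Require a recording of the whole invagination.** The flanks normally remain almost still until about six minutes after ventral apical area has fallen by 20%. They then travel roughly 35 μm, so only the later frames test the bond.
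4. **Cut a kymograph across each row.** Log any resumption of ventral movement as that row's release time. Check both flanks, since freeing either can let the mesoderm enter late.
5. **Average only frames recorded before release.** Store later frames separately. They no longer represent the assigned constraint, and their history also makes them unsuitable as untreated data.
6. **Send release times with the maps.** Anyone simulating an individual embryo must lift the fixed boundary at that moment or stop the run.
7. **Address unwanted release by adjusting depth first.** The bond presumably forms by fusion to the membrane, so a misplaced focus is the first suspect.

These depths reflect working experience and cannot predict how many minutes a row will hold. Even correctly treated tissue may tear away, so never skip step 4. Recalibrate before using different optics, older embryos or another species.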